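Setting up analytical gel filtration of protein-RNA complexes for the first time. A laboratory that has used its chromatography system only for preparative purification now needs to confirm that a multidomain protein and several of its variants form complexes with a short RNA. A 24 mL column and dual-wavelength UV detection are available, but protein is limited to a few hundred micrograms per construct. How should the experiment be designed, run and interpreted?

Run protein alone, RNA alone and their mixture under identical conditions, and look for RNA moving into an earlier peak. A 24 mL column needs only about 50 µg of protein per injection, so you have enough for several runs each.

1. Check the resin. Superdex 200 suits most multidomain proteins, while Superdex 75 is better for complexes below about 50 kDa.

2. Fit a 100 µL loop and short, narrow tubing, since preparative plumbing broadens peaks. Use a 10 mm flow cell if available, record 260 and 280 nm, and set the column's pressure limit.

3. Clean the system and column with 0.5 M NaOH, if the resin allows, to remove RNases left by lysates. Rinse with water, then equilibrate with two column volumes of filtered 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP.

4. Mix 100 µL of 10 µM protein (50 µg at 50 kDa) with a 1.2-fold molar excess of RNA. Incubate for 20 to 30 minutes, then spin for 10 minutes.

5. Run at about 0.5 mL/min and collect 0.5 mL fractions. Optimise with wild type, then run each variant both alone and with RNA.

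6. Overlay the traces. Binding depletes the free RNA peak and raises A260/A280 in the protein peak from about 0.6 to typically above 1, with free RNA near 2. A short RNA may barely shift the protein, so the ratio is often the better evidence. Material at the void, around 8 mL, usually means aggregation.

7. Confirm both components in the peak using silver-stained SDS gels and SYBR Gold-stained urea gels.

8. If a variant's complex elutes earlier than wild type's, compare both at three protein concentrations, such as 2.5, 5 and 10 µM, with RNA fixed. In a self-associating protein, disabling one binding domain can sometimes enlarge the complex despite weakening binding. A steady peak suggests a defined complex, while one that moves earlier as protein increases suggests multimerization.

A negative result does not exclude binding, because samples dilute roughly tenfold and micromolar complexes often dissociate. Try 50 to 100 mM salt and a cold run, or switch to fluorescence anisotropy. Elution depends on shape, so use SEC-MALS for stoichiometry. If protein runs short, a 2.4 mL column needs about a tenth as much, provided the system has little dead volume.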